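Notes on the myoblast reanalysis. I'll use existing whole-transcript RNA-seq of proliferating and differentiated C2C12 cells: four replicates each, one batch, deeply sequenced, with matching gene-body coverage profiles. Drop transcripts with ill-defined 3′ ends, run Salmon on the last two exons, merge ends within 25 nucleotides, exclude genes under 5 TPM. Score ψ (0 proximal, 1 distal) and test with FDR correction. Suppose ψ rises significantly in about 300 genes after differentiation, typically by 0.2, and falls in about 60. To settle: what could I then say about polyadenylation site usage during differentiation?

Let's imagine that we report a shift toward distal sites and it later proves wrong, even though the replicates agreed and the coverage looked fine. Where could we have been misled?

We might first suspect the quantification. Proximal and distal isoforms share sequence, so Salmon depends heavily on coverage of the distal extension, and a difference in 3′ bias could move many genes in the same direction. But we would need a substantial, condition-specific bias to move ψ by 0.2, and we have one batch with matching gene-body profiles. Errors in the annotation can distort individual genes, but they are unlikely to create a five-to-one imbalance among well-expressed genes with defined ends.

The step our checks really cannot see comes before extraction. We measure the RNA that has accumulated, which reflects both cleavage and decay. If differentiation stabilised long isoforms, ψ would rise without any change in site choice. For a two-site gene, moving from 0.4 to 0.6 would require a change of about 2.25-fold in relative stability. That is plausible for some genes, particularly as muscle microRNAs and RNA-binding proteins change. It is less convincing as the whole explanation, and more distal cleavage is what we would expect as cells stop proliferating. Either way, the measured isoform shift would be real.

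So we can say that C2C12 differentiation is accompanied by a predominant shift toward distal polyadenylation site usage in steady-state RNA. About 360 genes change significantly, with roughly 83% moving distally, typically by 20 percentage points on the ψ scale. We should give the number of genes tested, and describe the shift as 3′ UTR lengthening where the sites share a terminal exon, listing alternative last exons separately. We would need nascent RNA or decay measurements only to claim that altered cleavage is the cause in a particular gene.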